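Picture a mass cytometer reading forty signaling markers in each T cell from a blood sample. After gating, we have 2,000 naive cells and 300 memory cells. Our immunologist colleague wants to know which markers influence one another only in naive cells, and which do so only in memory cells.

Pick your resampling separately for each question. For naive-only edges, bootstrap both populations at full size, fit networks, and subtract each edge's memory frequency from its naive frequency. Yes, extra cells expose weak shared edges, which is why comparing single graphs misleads. But discarding cells usually loses more in real discoveries than it saves in errors. For memory-only edges, repeatedly draw 300 naive cells without replacement, and subtract those frequencies from the memory bootstrap frequencies. Memory cells keep their power, and AUROC generally ties or improves. Check this on simulations resembling your cytometry data.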